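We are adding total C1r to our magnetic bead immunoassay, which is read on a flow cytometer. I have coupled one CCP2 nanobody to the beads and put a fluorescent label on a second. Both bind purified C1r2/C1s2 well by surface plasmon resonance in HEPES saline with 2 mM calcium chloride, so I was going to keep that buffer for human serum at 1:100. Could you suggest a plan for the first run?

The 2 mM calcium in your sample buffer will help keep serum C1r assembled in C1. That complex probably shields the CCP2 epitopes, whether the capture surface is a bead or a well. Your sensor measurements lacked C1q, so they cannot rule this out, and dilution is not a dependable way to free C1r.

Switch to calcium-free PBS with 5 mM EDTA, 0.5% BSA and 0.05% Tween-20. Use it for the standards, the initial 1:100 serum dilution and all later dilutions. Start with two hours of capture at 37 °C with shaking, then wash and add the labeled nanobody. Measure any intact C1 targets separately, without EDTA.

This advice rests on one nanobody pair in ELISA, so verify it on your beads. Run serum and purified C1r with and without the chelator, looking for a rise specific to serum. Before trusting concentrations, confirm that more EDTA adds nothing, dilutions agree, matched EDTA plasma reads similarly, and C1s and C1r-depleted serum stay at background.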